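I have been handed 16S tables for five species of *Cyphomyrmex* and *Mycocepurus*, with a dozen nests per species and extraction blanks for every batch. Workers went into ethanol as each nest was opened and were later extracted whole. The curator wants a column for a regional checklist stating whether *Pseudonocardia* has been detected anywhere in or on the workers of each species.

A hasty "unknown" for every species would discard good records. Whole-ant extracts mislead when the claim concerns the cuticle, because some attines hold nearly identical *Pseudonocardia* in the gut. This column asks about anywhere in or on the worker, so either location counts and whole ants suit it. Captivity can add bacteria that wild ants lack, but these workers were preserved at the nest.

I will check detections against the blanks as usual, tally positive nests for each species, and fill in the column as whole-worker occurrence.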